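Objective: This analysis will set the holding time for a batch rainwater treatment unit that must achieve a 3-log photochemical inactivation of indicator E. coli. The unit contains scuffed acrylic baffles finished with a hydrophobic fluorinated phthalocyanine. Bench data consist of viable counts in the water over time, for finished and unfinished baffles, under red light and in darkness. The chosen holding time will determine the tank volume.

We will calculate L = log10(initial/current count) and define inactivation as [L(finished, lit) − L(finished, dark)] − [L(unfinished, lit) − L(unfinished, dark)], assuming independent losses. If this rises linearly with slope k, the holding time is 3/k.

We will not simply subtract the unfinished baffles' loss. Fluorinated finishes can nearly eliminate adhesion to scuffed acrylic, so that subtraction could underestimate k and oversize the tank.

Because evidence for this is limited, the finished dark runs will establish the actual background. If it is substantial, we will recover attached cells and use total survivors.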